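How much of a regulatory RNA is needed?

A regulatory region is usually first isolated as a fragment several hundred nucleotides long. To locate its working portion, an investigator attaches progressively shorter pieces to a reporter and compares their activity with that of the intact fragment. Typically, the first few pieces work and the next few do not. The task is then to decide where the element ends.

A run of inactive pieces cannot settle this question. Partial removal of an unnecessary structure may leave a remnant that disrupts the core, and adjacent cuts can share the defect. Therefore, predict or probe the fold, and place several endpoints 5–10 nt apart just past each domain's inner edge. Assign the boundary from the shortest reproducibly active piece, even when longer pieces fail. Stop once further cuts, including removal of the next complete domain, remain inactive. The frequency of recovery is unknown; where none occurs, the conventional boundary holds.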